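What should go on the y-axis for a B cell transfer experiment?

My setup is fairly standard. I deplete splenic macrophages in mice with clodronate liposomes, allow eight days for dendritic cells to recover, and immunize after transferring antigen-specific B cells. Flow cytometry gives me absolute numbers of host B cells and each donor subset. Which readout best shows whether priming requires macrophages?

Make two plots. First show total B cells per spleen, since clodronate can leave them severely depleted even after dendritic cells return. Not every lab sees this, so check yours. If they are down, make the main plot each donor subset as a percentage of that spleen's B cells. Absolute numbers would let a smaller compartment masquerade as failure of every response. Include unimmunized recipients of each treatment, too: similar donor percentages validate this readout, whereas similar donor numbers despite host losses mean you should plot counts after all.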